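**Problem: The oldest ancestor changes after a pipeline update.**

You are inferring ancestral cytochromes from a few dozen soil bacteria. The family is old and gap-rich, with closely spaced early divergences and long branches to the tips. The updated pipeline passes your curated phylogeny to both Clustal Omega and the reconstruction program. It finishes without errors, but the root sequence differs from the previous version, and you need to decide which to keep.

**Likely cause:** The curated phylogeny now guides the alignment. Although that seems an upgrade, a correct guide can degrade near-root ancestors from Clustal Omega or PAGAN in such families, while benefiting the rest. The mechanism is unknown.

**Fix:**

1. Realign with MAFFT, using L-INS-i (`--localpair --maxiterate 1000`) for one domain or E-INS-i (`--genafpair --maxiterate 1000`) for several. Both tend to give better roots than phylogeny-aware tools.
2. Add a PRANK run guided by your phylogeny, which helps that program at any depth.
3. If Clustal Omega must stay, restore its internal guide tree for root work.
4. Retain the curated phylogeny for marginal reconstruction with likelihood-based indels, and trim nothing.

**Verification:** Label positions that vary between roots as uncertain. An oversized root suggests homologous residues were spread over separate columns, an error that reconstruction tolerates less well than excessive merging.

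**Limits:** This behaviour is known from simulations, and newer releases may differ. Test yours on sequences simulated along your phylogeny, scoring the root alone because averages conceal the fault.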